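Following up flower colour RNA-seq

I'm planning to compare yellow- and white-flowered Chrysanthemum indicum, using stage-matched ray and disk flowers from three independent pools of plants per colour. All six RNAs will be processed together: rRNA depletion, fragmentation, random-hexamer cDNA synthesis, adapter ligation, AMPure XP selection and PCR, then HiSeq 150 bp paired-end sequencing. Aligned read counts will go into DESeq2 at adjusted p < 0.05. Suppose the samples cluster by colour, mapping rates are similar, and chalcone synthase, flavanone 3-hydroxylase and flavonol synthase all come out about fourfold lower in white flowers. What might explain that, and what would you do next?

Library preparation and PCR favour some transcripts over others, but each gene is being compared with itself across samples processed together, so those biases largely cancel. Alignment would have to lose roughly three quarters of the reads from three separate genes, only in white flowers. That is implausible within one species with 150 bp paired reads and similar mapping rates. With independent, stage-matched pools, the difference is best taken as real.

Chalcone synthase supplies the flavonoid skeleton, flavanone 3-hydroxylase makes dihydroflavonols, and flavonol synthase converts those to flavonols. Their joint decrease suggests a shared regulator, such as a flavonol-activating R2R3-MYB. Flavonols can add pale yellow, although strong yellow in chrysanthemums comes mainly from carotenoids.

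The likeliest explanation is therefore coordinated downregulation of flavonol synthesis in white flowers, which may contribute to or accompany the colour change. Next, I would measure flavonols and carotenoids by HPLC in ray and disk flowers separately, examine MYBs and the carotenoid-cleaving gene CCD4a in your data, and test the best candidate by silencing or overexpression.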